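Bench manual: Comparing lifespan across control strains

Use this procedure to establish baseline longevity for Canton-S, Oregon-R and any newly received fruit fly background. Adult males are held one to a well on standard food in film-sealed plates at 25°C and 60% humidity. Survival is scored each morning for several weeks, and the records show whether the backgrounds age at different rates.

1. Replace all plates every 2–3 days. Over a week, condensed water builds up and appears to kill susceptible strains, mimicking faster ageing.
2. Use 96-well plates with about 170 µL of cooled, surface-dry food per well. Bigger wells offer no rescue and may worsen late survival.
3. Record droplets and stuck flies, because the cause remains unproven.
4. Extend the interval only if every strain and sex tolerates it in a full-length pilot against frequent changes and vials. Success with one background does not carry over to another.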